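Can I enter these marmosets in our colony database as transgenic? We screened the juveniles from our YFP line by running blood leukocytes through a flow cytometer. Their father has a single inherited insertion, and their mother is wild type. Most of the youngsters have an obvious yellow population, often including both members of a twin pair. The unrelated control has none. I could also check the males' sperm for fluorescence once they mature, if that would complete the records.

A marmoset's blood contains cells descended from its littermates, because the fetuses share a circulation and swap blood stem cells. One carrier can therefore make a whole litter look transgenic. PCR on blood or an untreated skin punch has the same weakness.

Enter every animal with a transgenic or untested littermate as unconfirmed. Then culture fibroblasts from its skin, put them through a freeze and thaw, and allow at least five days of regrowth to deplete the blood-derived cells. Base the record on transgene PCR of that culture, with a host gene to show that the DNA amplifies. Females born alongside brothers provide a check, as their treated cultures should be SRY-negative. Don't score the cultures by colour, since carriers can silence the reporter.

Sperm fluorescence won't settle it either. It can be substantial in a non-carrier, although there is too little evidence to say how often. When the males mature, test sperm DNA by PCR with positive and negative controls, and breed from those positive in both sperm and fibroblasts.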